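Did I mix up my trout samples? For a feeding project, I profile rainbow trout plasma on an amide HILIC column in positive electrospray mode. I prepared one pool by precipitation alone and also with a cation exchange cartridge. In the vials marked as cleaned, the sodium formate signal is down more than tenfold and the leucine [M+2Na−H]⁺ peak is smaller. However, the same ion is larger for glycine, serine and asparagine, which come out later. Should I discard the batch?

Best answer: Keep it. The sodium cluster indicates that your labels are right, and successful desalting can produce this pattern.

Think of adduct area as proportional to recovery × ionization efficiency × adduct fraction. Sodium travels as a broad band that can almost extinguish ionization. When you remove most of it, efficiency can recover enough to outweigh the lower adduct fraction. Adduct size alone therefore cannot tell you how much sodium remains.

Overlay m/z 226.95 on your peaks. Polar amino acids following that band are the ones expected to gain adduct area. Only the earliest, least polar ones, such as leucine, phenylalanine and tryptophan, are expected to lose it, while valine may stay level. This explanation is unproven and may not transfer exactly to fish, so test it:

1. Add 300 µL of cold acetonitrile to 100 µL of plasma, reserving matched preparations as precipitated-only controls.
2. Load the supernatant onto a conditioned 30 mg mixed-mode strong cation exchanger and collect the flow-through.
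3. Elute with 500 µL of methanol followed by 500 µL of 1:1 methanol and water, each with 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which frees the sodium.
4. Pool the three fractions, dry them and redissolve in 100 µL of 90% acetonitrile.
5. Compare absolute areas with the controls, keeping protonated ions and adducts separate.
6. Inject both extract types and a solvent blank while infusing labelled analytes after the column. For every ion, plot 100 × (extract signal / blank signal) − 100 over time. If the cleaned extract is less negative where serine elutes, suppression has eased there.
7. Confirm that at least five of eight spiked levels fall within ±15% of nominal, since adducts can saturate.

Include an extraction blank to reveal plasticizers that could suppress early peaks. Also expect to lose nearly all choline and thiamine, and some arginine.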